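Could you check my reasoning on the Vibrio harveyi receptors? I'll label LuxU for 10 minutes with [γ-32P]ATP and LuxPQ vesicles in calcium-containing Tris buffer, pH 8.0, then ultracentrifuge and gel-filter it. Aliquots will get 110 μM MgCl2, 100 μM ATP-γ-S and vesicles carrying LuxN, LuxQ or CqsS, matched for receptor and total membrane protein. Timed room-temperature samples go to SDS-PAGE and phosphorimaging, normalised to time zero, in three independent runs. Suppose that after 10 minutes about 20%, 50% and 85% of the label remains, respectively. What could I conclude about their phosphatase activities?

Let's start with what happens to the label. Ultracentrifugation removes the LuxPQ vesicles and gel filtration removes the radioactive ATP, so we are following a fixed pool of phosphorylated LuxU. A receptor can draw phosphate back onto its receiver aspartate and hydrolyse it, which is what we mean by phosphatase activity in this relay.

Could LuxU instead lose its phosphate spontaneously, or be degraded? Its phosphohistidine should be fairly stable at pH 8 over ten minutes at room temperature. Better still, our data put a ceiling on this. The CqsS reaction has the same LuxU, buffer and amount of membrane protein, yet loses only 15%. Any shared background is therefore no larger than about that, far short of the 50% and 80% losses. To explain those, we would need a contaminant much more active in particular vesicle preparations, which is unlikely if they were made in the same way.

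Now we can put rough numbers on it. Assuming first-order decay, we get rate constants of 0.16, 0.07 and 0.016 per minute for LuxN, LuxQ and CqsS, or half-lives of about 4, 10 and 43 minutes. Even if we treat all the CqsS loss as background and subtract it, the LuxN-to-LuxQ ratio only moves from about 2.3 to 2.7. The order is unchanged.

So we can conclude that, under these conditions and at matched receptor amounts, LuxN has the strongest phosphatase activity towards phosphorylated LuxU, LuxQ is intermediate at roughly 40% of that rate, and CqsS has little or none detectable. We should fit the full time courses for the final rates. Receptor-free vesicles would tell us whether the small CqsS loss is real activity, but the ranking stands without them.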